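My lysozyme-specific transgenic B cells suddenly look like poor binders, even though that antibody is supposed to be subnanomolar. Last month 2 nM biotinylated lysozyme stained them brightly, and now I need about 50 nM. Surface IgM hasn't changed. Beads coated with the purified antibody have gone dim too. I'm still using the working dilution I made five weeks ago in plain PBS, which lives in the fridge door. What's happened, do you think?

Your working dilution of biotinylated lysozyme has most likely lost much of its effective concentration. Lysozyme is very cationic and sticks to tube walls, and five weeks at low concentration without carrier gives plenty of opportunity for adsorption or microbial degradation. Dim antibody beads and unchanged surface IgM both point away from the cells.

Make a fresh dilution from the concentrated stock and titrate it beside the old one on the beads, from about 0.1 to 50 nM, using the same streptavidin. If fresh antigen is bright at 2 nM, discard the old tube.

If both are dim, suspect the streptavidin conjugate next, although rescue by extra antigen makes that less likely. Test it with a biotinylated antibody you trust, or try another vial. If detection is fine, the lysozyme stock itself has probably deteriorated, so thaw an untouched aliquot or biotinylate more, aiming for one or two biotins per molecule.

Keep small aliquots at around 1 mg/mL at minus 80, and dilute on the day in PBS with 0.5 to 1% BSA in low-binding tubes. I'd repeat any recent titrations or receptor occupancy measurements made with the old dilution, since its true concentration is unknown.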